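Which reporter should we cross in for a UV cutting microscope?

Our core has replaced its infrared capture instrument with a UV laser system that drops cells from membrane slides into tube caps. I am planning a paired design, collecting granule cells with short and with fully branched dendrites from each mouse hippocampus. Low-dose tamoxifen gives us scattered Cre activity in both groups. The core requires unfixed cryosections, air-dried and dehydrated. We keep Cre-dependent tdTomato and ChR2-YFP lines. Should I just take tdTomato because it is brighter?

Take ChR2-YFP. Whichever laser does the cutting, the section has already frozen, thawed and dried, and soluble fluorophores disappear under that treatment, probably by leaking out. YFP joined directly to a protein that crosses the membrane several times stays put, leaving both the cell body and its branches visible.

Adjust tamoxifen until roughly 10% of cells are labeled, since crowded dendrites merge. Dry 10–12 µm sections for five minutes. Just before cutting, run them through 75%, 95% and 100% ethanol at 30 seconds apiece, followed by a minute of xylene. Classify at about 40× and collect before the signal bleaches. Gather 100–300 somata for each group, getting every batch into lysis buffer within about an hour.

The tissue evidence is qualitative and comes from glass slides, so rehearse this unfixed on your membrane slides and check that thin branches show above their background.

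Your tdTomato line could serve a project needing only somata. For that, pilot embedding fresh and keeping sections frozen right up to a quick dehydration, if the core permits it.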